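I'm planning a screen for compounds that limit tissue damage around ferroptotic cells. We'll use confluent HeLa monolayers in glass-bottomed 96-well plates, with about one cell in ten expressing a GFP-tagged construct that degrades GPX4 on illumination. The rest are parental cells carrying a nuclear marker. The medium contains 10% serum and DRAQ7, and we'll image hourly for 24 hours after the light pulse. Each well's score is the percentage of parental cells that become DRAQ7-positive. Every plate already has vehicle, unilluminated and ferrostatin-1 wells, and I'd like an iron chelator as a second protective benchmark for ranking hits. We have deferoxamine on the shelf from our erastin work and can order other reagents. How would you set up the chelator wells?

The score counts dead parental cells, but their deaths depend on the GFP cells dying first. A chelator could therefore lower it either by protecting neighbours or by removing the trigger. Only the first makes a fair benchmark for limiting damage around ferroptotic cells.

Timing seems the likeliest thing to carry over badly from erastin work. Deferoxamine is hydrophilic and enters cells slowly, largely by endocytosis. Given overnight, it would deplete iron in both populations and could prevent initiation, producing an excellent but empty score. Given many hours after illumination, it could miss the early spread. Added just after the pulse, it should bind accessible extracellular iron promptly while its intracellular effect lags, giving the initiators a head start. GPX4 degradation also takes time, however, so that separation is only an expectation, and results differ between labs on whether deferoxamine protects neighbours while leaving the initiators to die.

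At a few micromolar, iron from the serum and dying cells could consume much of the chelator. At several hundred, protection should level off while iron starvation increasingly adds deaths of its own. Around 100 µM gives a comfortable excess, and I would expect confluent HeLa cells to show mainly growth arrest over 24 hours. The existing unilluminated wells establish background death without drug.

Would another reagent do better? A rapidly permeating chelator would reach the initiators sooner, worsening the ambiguity. Polymer-bound deferoxamine would still be endocytosed, and a less selective extracellular chelator could strip zinc. Optical interference gives me no reason to switch either, since iron-bound deferoxamine absorbs well away from DRAQ7.

I would use your deferoxamine, freshly dissolved, at 100 µM, added immediately after illumination and left in throughout. On the first plate, I would include unilluminated deferoxamine wells for toxicity and compare the extent and timing of initiator death with vehicle, accepting the benchmark only if that death is largely preserved. I am fairly confident it will protect, but only moderately sure that it will spare the neighbours selectively.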